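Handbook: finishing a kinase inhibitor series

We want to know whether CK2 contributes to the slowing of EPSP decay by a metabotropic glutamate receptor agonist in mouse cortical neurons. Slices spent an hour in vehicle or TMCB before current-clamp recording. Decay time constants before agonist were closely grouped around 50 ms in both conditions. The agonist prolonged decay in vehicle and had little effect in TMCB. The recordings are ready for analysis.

Normalize each cell to its own baseline and compare the groups as usual.

1. Report the raw baselines first. CK2 inhibitors can prolong EPSPs by themselves, and TBB does so even with SK channels blocked. An agonist may then have little room to act, and normalization disguises this as a block. That would call for measuring apamin-sensitive current directly. Here both groups start near 50 ms, so there is no shift to conceal.
2. Calculate 100 × (τ_agonist − τ_baseline)/τ_baseline for each cell, where τ is the decay time constant. Matching starting values make these percentages comparable.
3. Estimate the difference between TMCB and vehicle with a confidence interval, allowing for cells that share an animal. This tests directly whether the response shrank.
4. Report a clear reduction as support for CK2 involvement in the slowing of decay. Keep the claim to decay, since that is what you measured.
5. Look at the raw baselines again in each new preparation, because laboratories report mixed effects of these inhibitors.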